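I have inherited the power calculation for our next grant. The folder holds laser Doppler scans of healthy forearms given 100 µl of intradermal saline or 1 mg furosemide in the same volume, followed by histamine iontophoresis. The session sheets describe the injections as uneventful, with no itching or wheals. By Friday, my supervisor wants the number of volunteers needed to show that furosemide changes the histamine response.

I first need to know what the injections do alone, since symptomless skin can still flare. Saline may give about 3 cm² and furosemide double that, so I could be powering for the pretreatment's own effect. Reports conflict, so I should check here.

I'll request a pilot with both injections, each with and without histamine, scanned at matching times. For each person, I'll subtract the drug-minus-saline difference without histamine from that with histamine. The variability of those values will set my sample size, though I must remember that overlapping flares may not add linearly.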